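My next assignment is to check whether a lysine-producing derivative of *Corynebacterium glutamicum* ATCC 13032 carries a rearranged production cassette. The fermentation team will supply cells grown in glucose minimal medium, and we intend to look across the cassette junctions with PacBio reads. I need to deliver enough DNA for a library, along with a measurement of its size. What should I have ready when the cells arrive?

Reads have to tie each junction to unique flanking sequence, so I must protect length from the outset. Beating the cells could chop the DNA to less than about 10 kb, and gentler detergent protocols sometimes fail to free it at all.

My starting point will be a Zymolyase and detergent lysis. It sounds misplaced for a cell with no yeast β-1,3-glucan, but it delivers single-scaffold PacBio material from isolate BRC-JBEI 1.1.2 in saturated LB culture. Both my strain and my medium differ, so I should rehearse on spare cells from the fermenter.

First, I spin down about as much biomass as a saturated 25 ml LB culture would hold, since fermenter broth can be far denser.

Second, I take it up in 2 ml of buffer made with 2% (w/v) SDS, 2% (v/v) Triton X-100 and 2% (v/v) Tween-80, together with 5 mM DTT, 2 mM EDTA, 250 mM NaCl and RNase A at 1 mg/ml. Into that go 30 units of Zymolyase 100T.

Third, the suspension spends 30 minutes at 50°C and another 3 hours at 37°C, with an occasional inversion. A viscous lysate is the sign I want.

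Fourth, I clean it with phenol:chloroform:isoamyl alcohol and bring the DNA down with isopropanol.

Fifth, I take a fluorometer reading and run a low-percentage gel. Something near 20 kb would be encouraging, though the subreads could be much shorter.

Heat and buffer might account for most of the lysis, so the rehearsal can include matched portions with boiled enzyme and with none. I would omit the enzyme only if those matched the active portion in both yield and size. Otherwise I will use the full mixture on the real sample as soon as the rehearsal gives library-quality DNA.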